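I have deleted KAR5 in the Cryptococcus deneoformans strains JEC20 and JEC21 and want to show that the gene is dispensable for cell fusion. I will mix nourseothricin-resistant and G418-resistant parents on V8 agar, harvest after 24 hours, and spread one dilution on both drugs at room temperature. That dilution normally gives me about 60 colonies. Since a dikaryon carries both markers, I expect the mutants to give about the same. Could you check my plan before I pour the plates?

Add a microscopic fusion assay, and base your claim on that. A colony needs both fusion and subsequent growth. In C. deneoformans, nuclei often fuse soon after the cells do, and blocking this can reduce outgrowth even though dikaryons can form. Provisionally expect 15 to 20 colonies, even at room temperature.

Run wild-type, one-mutant and two-mutant crosses together, because one mutant parent can cause the whole drop. Include plates with three to four times more cells, and adjust after a pilot dilution series. Divide double-resistant counts by drug-free counts, correcting for dilution, then divide each mutant frequency by the wild-type frequency to get R.

In parallel, label one parent fluorescently. At 24 hours, score about 100 pairs joined by conjugation tubes per cross for signal in both cells. The mutant fraction divided by the wild-type fraction is F.

An F near 1 supports your claim even if R is low. If pairs form equally often, R/F approximates relative outgrowth. That loss is inferred, so follow individual fusion products before saying that they arrest or die.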